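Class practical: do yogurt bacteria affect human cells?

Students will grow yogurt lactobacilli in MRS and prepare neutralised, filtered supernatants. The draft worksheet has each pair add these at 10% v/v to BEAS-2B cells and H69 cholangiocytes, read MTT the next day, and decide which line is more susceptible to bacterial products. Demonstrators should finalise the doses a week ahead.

1. Test uninoculated, pH-matched MRS on both lines for 24 hours, halving from 40% to below 0.1%, with untreated wells and cell-free blanks. Broth alone mimics selective killing: about 3% halves the BEAS-2B signal, whereas H69 requires tenfold more.
2. Record each line's highest dose retaining about 90% of the signal. These limits apply whether cell defences or culture conditions underlie the difference.
3. Pilot supernatant beside broth from 4% to 0.0625%, as diluted samples might show no bacterial effect.
4. Replace the worksheet's 10% with doses both lines tolerate, each paired with matched broth.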